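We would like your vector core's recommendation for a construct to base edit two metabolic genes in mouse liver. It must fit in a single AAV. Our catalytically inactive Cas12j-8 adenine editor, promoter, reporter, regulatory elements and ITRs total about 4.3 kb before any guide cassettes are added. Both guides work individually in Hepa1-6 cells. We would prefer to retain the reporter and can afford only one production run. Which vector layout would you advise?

We would advise one U6 promoter driving both guides as a plain array, arranged as U6, repeat, first spacer, repeat, second spacer and terminator. This adds roughly 0.37 kb, bringing you to just under 4.7 kb, which should let you keep the reporter.

Although Cas12j needs its RuvC site to process arrays in vitro, inactive Cas12j-8 editors can use plain arrays in HEK293T cells without tRNAs or ribozymes. This is less certain in liver at AAV copy numbers, so the plasmid test below matters. Use the activity-enhanced protein, as wild-type editors are weak. Two complete U6 cassettes would bring you to nearly 5.0 kb, where yield and genome integrity tend to suffer.

If you need more space, we would look in this order:

- Replacing full-length WPRE with WPRE3 saves about 350 bp.
- Replacing the bGH polyadenylation signal with a short synthetic one saves about 170 bp.
- A compact liver promoter, such as HLP at about 250 bp, can save several hundred bases over TBG, although expression needs rechecking.

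If you can recover 300 bp or more, two separate cassettes become a good alternative and stay closest to your validated guides. Use human and mouse U6 in the same orientation to limit recombination. If you run slightly over and nothing can be trimmed, 4.8 kb will usually package acceptably, but replacing the reporter with an epitope tag is safer.

Before committing your production run, test the final AAV plasmid in Hepa1-6 cells with both guide orders, alongside the single-guide controls alone and mixed. Match total DNA and include a low dose. Choose the order that gives the best editing at the weaker site. If both trail the mixture, try a terminal repeat or 3′ HDV ribozyme, then an internal tRNA, or fall back on separate cassettes. Confirm the production preparation by whole-plasmid sequencing and a SmaI digest for ITR integrity.

We would package in AAV8. A reasonable starting dose is 5 × 10¹¹ to 1 × 10¹² vector genomes per adult mouse intravenously, with editing assessed at four weeks. Order enough for a small pilot plus the full cohort, with about 20% spare.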